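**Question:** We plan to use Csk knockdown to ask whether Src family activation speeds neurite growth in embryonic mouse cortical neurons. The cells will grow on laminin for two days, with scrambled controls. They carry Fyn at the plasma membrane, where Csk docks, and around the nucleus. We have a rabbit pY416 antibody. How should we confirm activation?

**Best answer:** Your target lives in two places, and you are removing its inhibitor mainly from one. A reading that merges differently behaving populations can sit near zero even when one of them has a strong signal. Silk spectroscopists meet this when aligned helices look randomly arranged, probably because two helix types contribute opposite directional signals to one band.

Your pools needn't oppose each other. Perinuclear kinase sees little Csk, so it probably carries on unchanged and dilutes the response. Whole-lysate pY416 can barely move despite activation near the membrane, and you might discard a useful knockdown.

Compare surface-associated pY416 with its input instead. Label intact cells with 0.5 mg/mL sulfo-NHS-biotin for 30 minutes at 4°C, and quench twice with 50 mM glycine. Lyse in 1% Triton X-100 with protease and phosphatase inhibitors. Leave out SDS, since the kinases are unlabeled and must stay attached to surface proteins. Save some cleared lysate as input, and capture the rest on streptavidin beads. Blot both, divide pull-down pY416 by input pY416, and compare with the paired control. A stronger pull-down with steady input supports local activation.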